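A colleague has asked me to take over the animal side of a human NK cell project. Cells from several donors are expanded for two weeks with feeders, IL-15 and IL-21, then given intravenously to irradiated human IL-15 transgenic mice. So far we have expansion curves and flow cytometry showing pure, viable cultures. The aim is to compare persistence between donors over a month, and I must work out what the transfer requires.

My instinct is to supply cytokines to the end, since NK cells depend on them. But the cells would arrive activated, and some donors could cause enough weight loss within 24–48 hours to deplete their groups. Removing T cells addresses later graft-versus-host disease, so I cannot count on that here.

The essential step is a rest. I will grow surplus cells, wash them on day 12 and culture every donor without cytokines, IL-15 included, until day 14. At harvest I will recount viable cells and compare them with an unrested aliquot, expecting lower CD69 with CD16, NKp46, NKG2D and CD38 retained.

Irradiation belongs on day 10. I would start at 0.9 Gy for NOG-IL-15 mice, whereas NSG-IL-15 mice can tolerate 1.5 Gy.

The evidence is thin and other groups' results vary, so I will pilot each donor with irradiation-only controls, daily weights and weekly blood counts of human CD45-positive, CD56-positive cells. If the cells still cause weight loss, I will lengthen the rest towards four days, provided viability holds.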